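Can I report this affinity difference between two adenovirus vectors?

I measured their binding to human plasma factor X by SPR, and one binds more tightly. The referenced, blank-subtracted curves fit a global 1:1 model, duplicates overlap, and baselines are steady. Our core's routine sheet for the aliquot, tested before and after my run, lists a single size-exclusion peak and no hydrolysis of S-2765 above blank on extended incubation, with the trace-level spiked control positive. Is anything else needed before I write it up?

You can go ahead and report it. The usual reason to distrust this comparison is that factor X from plasma sometimes contains active Xa. Because that enzyme interferes with certain adenovirus types more than others, using one tube throughout offers no assurance. An untested or positive stock should be inhibited with GGACK and dialyzed before use.

Your core has already answered that question. S-2765 is a chromogenic substrate for Xa, and the very aliquot you injected was negative both before and after the experiment, in an assay shown to detect a trace spike. The size-exclusion peak alone would not have settled it, since X and Xa elute close together. With demonstrably Xa-free material, you have no reason to repeat the work with an inhibitor.

Give kon, koff and KD = koff/kon for each vector with their uncertainties, and show the fits. Include the buffer, surface loading, protein species and activity check in your methods. Describe the result as a difference between vectors unless you also have controls that locate it in hexon.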